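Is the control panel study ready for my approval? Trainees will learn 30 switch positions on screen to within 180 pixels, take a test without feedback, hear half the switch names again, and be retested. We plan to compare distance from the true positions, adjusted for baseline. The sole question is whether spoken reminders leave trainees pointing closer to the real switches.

With a pass mark this loose, people will carry away slightly wrong positions, which a reminder with no spatial content probably preserves. Distance from the target can hide that steadying, since a misplaced response can move a long way sideways while its error barely changes.

That may well happen here, but it would mislead us only if we drew conclusions about stability. We're asking about correctness. A reminder that holds someone to the wrong spot, leaving them no closer to the switch, has delivered nothing we want, and the planned score will rightly say so. I'll approve the study with distance from the true position as its outcome.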